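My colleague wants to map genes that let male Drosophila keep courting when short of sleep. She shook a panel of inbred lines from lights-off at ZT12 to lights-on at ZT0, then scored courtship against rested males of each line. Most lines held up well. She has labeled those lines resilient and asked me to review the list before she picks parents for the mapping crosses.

Even ordinary males can court almost normally after one night of shaking, so these scores cannot establish resilience. Expect a decline with ZT16-ZT4 and a severe one with sixteen hours. Before crossing anything, she should rescreen using ZT12-ZT4 at 15 seconds per minute, with rested controls tested simultaneously. She should pilot this first, since evidence across strains is lacking. Adding ZT20-ZT4 at 30 seconds per minute matches total shaking and finishing time. Lines impaired equally by both treatments may simply tolerate shaking poorly, and using them could map the wrong trait.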